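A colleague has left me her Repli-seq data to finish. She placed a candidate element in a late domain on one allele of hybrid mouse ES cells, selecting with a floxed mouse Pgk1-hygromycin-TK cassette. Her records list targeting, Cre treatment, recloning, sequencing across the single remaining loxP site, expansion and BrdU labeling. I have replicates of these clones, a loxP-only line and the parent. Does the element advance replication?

Mouse PGK can advance a late domain while it sits there driving a marker, which is why I would choose human PGK with a short transcript for a retained cassette. Here Cre removed the cassette before labeling, and the junction sequence confirms it. The promoter choice therefore gives me no reason to rebuild anything.

I will proceed normally, calculating allelic log2(early/late) in 50-kb bins and subtracting the parental allele difference from the edited one. An advance beyond replicate variation that is absent from the loxP-only line can be assigned to the element.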